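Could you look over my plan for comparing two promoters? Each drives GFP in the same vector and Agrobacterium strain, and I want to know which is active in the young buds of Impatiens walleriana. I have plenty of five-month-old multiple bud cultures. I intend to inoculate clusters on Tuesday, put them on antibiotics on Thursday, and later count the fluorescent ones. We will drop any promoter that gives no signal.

You could end up discarding two good promoters, because by Thursday these clusters are unlikely to express GFP from either construct. They transform well only after six or seven days of co-culture, so transfer them the following Monday.

To keep the bacteria in check that long, omit agar and use almost dry paper, which restrains them for up to ten days.

Immerse 5 mm clusters for 30 minutes in bacteria at OD600 0.5 in half-strength MS, 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. Remove the liquid and set ten in each 100 mm dish on filter paper given about 40 µL of that medium. Incubate in darkness at 24°C, checking for drying and overgrowth. On day six, move them to multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

Include a proven GFP construct, and score everything equally long after inoculation. Even that control may light up only about a third of clusters. The timing is not widely confirmed, so if the control disappoints, test it at three, five, six, seven and nine days before judging either promoter.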